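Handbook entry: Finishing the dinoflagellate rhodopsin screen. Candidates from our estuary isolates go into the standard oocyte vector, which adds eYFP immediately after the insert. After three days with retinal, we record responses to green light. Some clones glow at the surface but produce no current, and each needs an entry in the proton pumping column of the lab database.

1. Enter "undetermined", because direct C-terminal eYFP can silence a working pump even at the surface.
2. Test the untagged protein, since small epitopes can also abolish current.
3. Also test a construct ordered as follows: rat gastric H+/K+-ATPase β-subunit residues 1–105, candidate without its targeting peptide, Kir2.1 Golgi trafficking signal, eYFP. Untagged protein alone may reach the surface poorly.
4. Compare these with the original and a known pump in one oocyte batch, because this remedy rests on essentially one protein.
5. If silence persists, assay untagged protein independently before entering "negative".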